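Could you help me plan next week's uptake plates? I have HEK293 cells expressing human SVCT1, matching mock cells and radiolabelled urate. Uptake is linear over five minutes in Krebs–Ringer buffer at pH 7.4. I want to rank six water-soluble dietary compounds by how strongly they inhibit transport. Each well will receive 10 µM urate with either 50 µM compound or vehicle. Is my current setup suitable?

Your counts come from SVCT1 transport plus background uptake of dissolved urate. Solubility becomes limiting when saturation curves require millimolar urate. Then pH 10 helps, after a tracer check, because five-minute SVCT1 uptake stays about the same there. Your wells contain only 10 µM, which remains dissolved at neutrality, so keep your physiological pH 7.4 buffer.

Normalise counts to protein, subtract identically treated mock cells, and calculate percentage inhibition as 100 × (1 − net uptake with compound/net uptake with vehicle). Rank the compounds, reporting confidence intervals.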